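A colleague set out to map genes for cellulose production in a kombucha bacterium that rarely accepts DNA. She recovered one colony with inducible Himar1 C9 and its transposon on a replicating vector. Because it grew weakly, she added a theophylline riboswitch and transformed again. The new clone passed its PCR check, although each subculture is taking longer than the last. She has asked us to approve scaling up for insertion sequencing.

Scale-up should wait. PCR shows that the construct arrived, whereas the slowing growth suggests it cannot be maintained. Even with a riboswitch, enough C9 may leak to excise the transposon and damage the donor or chromosome. A larger culture adds generations over which losses multiply.

She should keep both expression controls and revert position 131 to glutamine, leaving E137K. The goal is as much activity as the host can sustain until induction. C9 deserves the first attempt when a temperature-sensitive donor needs only brief expansion, but she has reason to step down. Doubly regulated E137K is stable and active in Chlamydia, though that is no guarantee for her isolate.

She should subculture it under selection for the entire planned schedule, with empty vector and each component alone for comparison. Decline confined to the complete construct calls for Q131R-only or wild-type enzyme. Once it is stable, she should test the inducers singly and jointly, induce a large culture, and compare unique chromosomal junctions with an uninduced sample. Independent inductions can then be pooled until deeply sequenced sites plateau.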